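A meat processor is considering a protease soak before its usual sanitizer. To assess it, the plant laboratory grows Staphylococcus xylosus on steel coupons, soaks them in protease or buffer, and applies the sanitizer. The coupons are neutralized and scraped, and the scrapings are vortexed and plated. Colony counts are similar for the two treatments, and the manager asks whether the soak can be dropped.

This organism grows in clusters that can survive vortexing, and a protease may loosen them. Since a cluster produces just one colony, CFU = N/k, where N is the number of living cells and k is their mean number per colony-forming particle. Halving k would conceal a halving of survivors.

Before advising the manager, run buffer (V), protease alone (E), sanitizer alone (A), and both (C). Plate the soak fluids and rinses too. On mean log10 counts, a positive E − V suggests dispersal, although zero cannot exclude it. Calculate (C − A) − (E − V) with its confidence interval. A negative value supports added killing only if dispersal inflates counts similarly with and without sanitizer.

That adjustment needs local validation, so inspect the plated suspensions microscopically. If clumping differs, wash samples from every arm and mildly sonicate half of each. Choose settings at which counts plateau and a dispersed control culture is unharmed, then confirm matching particle sizes. Equal counts at that stage mean no detectable extra killing. Until then, the soak's effect on killing is unresolved.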